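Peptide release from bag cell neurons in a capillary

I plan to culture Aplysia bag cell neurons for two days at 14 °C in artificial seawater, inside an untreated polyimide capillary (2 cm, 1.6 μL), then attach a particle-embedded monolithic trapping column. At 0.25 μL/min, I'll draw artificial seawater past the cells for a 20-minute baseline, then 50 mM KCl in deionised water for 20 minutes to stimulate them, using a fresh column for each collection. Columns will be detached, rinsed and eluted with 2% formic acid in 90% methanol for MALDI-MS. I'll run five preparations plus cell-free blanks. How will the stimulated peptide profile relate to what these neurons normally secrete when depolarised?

Let's follow what surrounds the cells. We first attach the column and start the flow, either of which could injure them. A 1.6 μL volume over 2 cm implies a bore of about 320 μm, so 0.25 μL/min moves fluid at roughly 50 μm per second. That gives a wall shear of about a millipascal, far too little to tear membranes. A rough connection could do more, but we would see that as peptide in the baseline.

Now we switch solutions. Seawater is about 1,000 mOsm, whereas 50 mM KCl in deionised water is about 100 mOsm. Could the seawater already in the capillary cushion the change? We draw through 5 μL, about three capillary volumes, so it is largely replaced within roughly six to ten minutes. The neurons then spend the remaining time at around a tenth of their normal osmolarity. Reaching equilibrium would require several-fold swelling, so we should expect severe damage and probably rupture. We are also washing away the extracellular calcium that depolarisation needs to trigger exocytosis.

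What reaches the column? Bag cells are packed with peptide granules, which can spill out and burst too. We may well see strong signals for egg-laying hormone, acidic peptide and bag cell peptides over a quiet baseline, which would look like successful stimulation. Cell-free blanks cannot expose this, and the lower salt may also alter trapping and ionisation.

So our stimulated profile will mainly reflect osmotic leakage of stored contents. It will overlap with normal secretion in peptide identity, but amounts and ratios will be unreliable, probably with extra processing intermediates and intracellular material. We should instead use artificial seawater with about 50 mM KCl replacing equimolar NaCl, keeping calcium, magnesium and pH unchanged. We can then confirm that release falls in calcium-free, high-potassium seawater and that the cells still exclude a viability dye afterwards.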